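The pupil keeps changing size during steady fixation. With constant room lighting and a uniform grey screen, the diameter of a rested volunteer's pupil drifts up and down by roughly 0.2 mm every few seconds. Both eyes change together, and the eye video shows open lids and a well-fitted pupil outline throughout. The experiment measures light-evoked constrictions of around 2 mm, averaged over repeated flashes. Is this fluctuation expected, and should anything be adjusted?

Yes, this is expected, and nothing needs adjusting. It is normal pupillary unrest, often called hippus, caused by fluctuations in the autonomic drive to the iris. Both eyes moving together, with open lids and a good outline fit, supports a physiological origin.

At 0.2 mm, it is only a tenth of your response, and because it isn't locked to the flashes, it shrinks with averaging. Even if it contributed a full 0.2 mm standard deviation per trial, 16 flashes would reduce that to about 0.05 mm in the average.

Carry on with the usual analysis, measuring each constriction from the mean diameter over the second before that flash. Allow the pupil to return to baseline between flashes, often 10 to 30 seconds for brief, moderate ones and longer for bright blue ones. There is no need to filter out the drift, and trying to would distort the light response because their frequencies overlap.

If the waves become much larger and slower late in a session while the baseline shrinks, the volunteer is probably getting sleepy and could use a short break.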